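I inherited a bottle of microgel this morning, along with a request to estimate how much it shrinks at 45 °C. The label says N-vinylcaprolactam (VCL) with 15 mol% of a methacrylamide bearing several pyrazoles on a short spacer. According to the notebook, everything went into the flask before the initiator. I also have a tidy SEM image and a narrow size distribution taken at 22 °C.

My first instinct is to assume a VCL shell and borrow its usual shrinkage. But this fast comonomer, with hydrophobic groups hugging the backbone, can shut VCL out and still make tidy spheres. I should expect almost no shrinkage. I'll quantify comonomer in weighed, dialyzed, dried material by proton NMR against an internal standard, get VCL by mass difference, and compare sizes at 20 and 50 °C. Missing VCL and constant size would mean remaking it with a long-spacer methacrylate, or delaying comonomer addition about three minutes to reduce enrichment.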